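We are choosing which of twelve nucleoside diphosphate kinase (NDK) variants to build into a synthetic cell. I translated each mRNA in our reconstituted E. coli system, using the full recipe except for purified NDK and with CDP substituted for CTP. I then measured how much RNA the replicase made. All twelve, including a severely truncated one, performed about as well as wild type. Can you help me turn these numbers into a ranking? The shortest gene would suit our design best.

A ranking made now could put a dead enzyme into your synthetic cell. Such uniform results suggest that host NDK in the reagents is making the CTP. Run a reaction without NDK mRNA to check. Subtracting that blank cannot recover differences if background CTP already saturates replication.

If the blank replicates, rebuild the mixture without trigger factor. That matters most, because this optional chaperone can remain heavily contaminated after treatment that cleans other proteins. Repurify the tagged proteins you keep on two sequential affinity columns under high-salt, nonionic detergent conditions. Give your ribosomes two rounds of washing with 0.33 M KCl and 1% Triton X-100, then restore their low-salt buffer.

Only one laboratory's preparations support this approach, so assay your components for ATP production from ADP and CTP, including a control without CTP for myokinase.

Once wild-type mRNA clearly beats the blank, retest the variants at equal mRNA doses and rank them before replication plateaus. Budget for weaker translation, and use leftover original mixture to see whether poor performers are simply poorly expressed.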